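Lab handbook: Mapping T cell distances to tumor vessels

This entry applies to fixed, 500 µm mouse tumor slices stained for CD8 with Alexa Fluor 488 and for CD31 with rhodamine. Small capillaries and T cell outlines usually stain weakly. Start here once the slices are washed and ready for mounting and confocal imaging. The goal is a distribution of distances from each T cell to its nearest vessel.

Mount these slices in low-iohexol OPTIClear instead of standard RIMS.

1. Limit iohexol (Histodenz) to 32% w/v. Both labels are xanthenes, which iodinated contrast agents dim. The 80-88% in RIMS costs more signal, and missed capillaries inflate distances.
2. Include 25% w/v 2,2'-thiodiethanol and 20% w/v N-methylglucamine, adjusting to pH 7-8. These make up the refractive index.
3. Soak for six hours at 37 °C so that the interior equilibrates.
4. Inspect faint capillaries before measuring distances, because this mixture lessens the dimming without abolishing it.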